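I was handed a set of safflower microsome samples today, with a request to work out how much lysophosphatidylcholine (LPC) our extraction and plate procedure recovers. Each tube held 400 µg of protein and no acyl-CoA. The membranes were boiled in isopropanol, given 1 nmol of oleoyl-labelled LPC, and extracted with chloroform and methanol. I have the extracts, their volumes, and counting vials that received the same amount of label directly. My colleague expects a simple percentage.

Labelled LPC with seed microsomes makes me think about the endogenous pool. If these were active membranes and I wanted their split between hydrolysis and transacylation, I would measure that pool and match the dose to it, since a large excess may push the products towards free fatty acid. I would also count diacylglycerol with phosphatidylcholine and correct the amounts for isotope dilution.

But these membranes were boiled in isopropanol before the label went in. Their enzymes were already inactivated, so there are no competing reactions for the dose to influence. Unlabelled LPC still mixes with the tracer, but that does not change the total radioactivity, and recovery is just radioactivity out divided by radioactivity in. The simple percentage is right, and I will get it in the usual way.

1. I will count the directly spiked vials, subtract background and convert to disintegrations per minute (dpm). Their mean is my input.
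2. I will load a known fraction of each extract on a TLC plate beside an LPC standard and develop it in a solvent for polar lipids.
3. I will scrape and count each LPC band, along with a blank patch of similar size. Silica can affect counting efficiency, so I will convert these to dpm as well before subtracting the blank.
4. I will divide each net value by the fraction loaded to get LPC dpm for the whole extract.
5. I will calculate recovery as 100 × whole-extract LPC dpm/input dpm, then report the mean and spread across tubes.

If recovery is poor, I will count some unseparated extract to tell extraction losses from plate losses, since LPC can be left in the aqueous phase. My report will state the usual assumption that the spike extracts like the membranes' own LPC.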